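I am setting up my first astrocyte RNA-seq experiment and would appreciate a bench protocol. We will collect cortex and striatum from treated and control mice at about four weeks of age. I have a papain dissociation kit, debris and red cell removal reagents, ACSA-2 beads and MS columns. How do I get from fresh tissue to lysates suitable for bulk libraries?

Order anti-O4 beads as well, and use them first. With your current supplies, you may get only about 60% astrocytes, while a third of the cells are O4-positive oligodendroglia. They remain after debris removal and probably bind ACSA-2 beads, so extra columns are unlikely to help. Prior depletion should bring you to around 85% astrocytes and 6% O4-positive cells.

Check these amounts, typical for up to ten million cells, against your datasheets. Work in cold PBS with 0.5% BSA, do blocking and labelling at 2–8°C, and pellet at 300 × g for 10 minutes.

1. Pool about five mice per regional replicate. Striatum may still require an ultra-low-input library.
2. Dissociate with papain, then remove debris and red cells.
3. Apply Fc block for 10 minutes.
4. Incubate with the recommended dose of anti-O4 beads for 15 minutes. Wash, pellet and take up in 500 µL.
5. Pass through a rinsed MS column on the magnet, followed by three 500 µL washes. **Save all the liquid, because it contains your astrocytes.** ACSA-2 beads added before this point would hold them on the column.
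6. Pellet, then incubate for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL. Wash, pellet and take up in 500 µL.
7. Load a new column, wash three times and elute in 1 mL away from the magnet. Repeat with one more column.
8. Set aside a sample for ACSA-2, O4 and viability staining. Pellet and lyse the remainder.

The purity estimates have little replication behind them, so first compare purity and yield in depleted and undepleted halves of one suspension. You can omit depletion if O4-positive cells are already scarce, or if double-positive cells interest you. If well over 5–10% of live singlets remain O4-positive, adjust the bead dose or deplete twice.

Check every region and treatment group, since uneven contamination can resemble a treatment response. Regard myelin and microglial hits as possible carry-over until in situ hybridization shows them within astrocytes.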